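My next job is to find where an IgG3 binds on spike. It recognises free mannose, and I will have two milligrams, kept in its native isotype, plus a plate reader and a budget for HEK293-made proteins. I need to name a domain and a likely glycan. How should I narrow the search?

Losing binding through an isotype switch would be the standard concern, but this stays an IgG3. The risk lies in narrowing itself, since I will be inferring things about a whole molecule from cut-down versions. Those can hide a real site or offer an irrelevant one. Changed exposure or sugar processing might be responsible, but that is unproven.

If I began with subunits, a silent S1 could steer me away from the correct domain. An antibody can fail there and bind the enclosed N-terminal domain strongly, even when the host is identical, though examples are few.

My first plate will therefore carry trimer, S1, S2, and the N-terminal and receptor-binding domains. In whichever domain binds, I will knock out every N-linked site separately. Mannose binding doesn't excuse the complex-type sites, because such an antibody can still require them. Candidates will go into intact soluble trimer as single and combined knockouts. Until those confirm the result, I will report only binding to an isolated domain and a probable glycan contact.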